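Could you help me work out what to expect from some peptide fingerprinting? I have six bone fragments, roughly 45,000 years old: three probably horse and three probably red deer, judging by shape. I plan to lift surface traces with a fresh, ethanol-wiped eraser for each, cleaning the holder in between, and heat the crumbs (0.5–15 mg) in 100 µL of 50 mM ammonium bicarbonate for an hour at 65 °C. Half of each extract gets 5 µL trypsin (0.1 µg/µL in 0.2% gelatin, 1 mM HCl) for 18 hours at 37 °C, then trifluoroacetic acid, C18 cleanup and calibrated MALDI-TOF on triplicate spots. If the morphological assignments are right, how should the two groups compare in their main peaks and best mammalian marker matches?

I'll start with how much collagen reaches each digest. The 0.5–15 mg of crumbs is mostly eraser. If it carries roughly 1–100 µg of bone, with a few percent surviving collagen, and only part dissolves in an hour, half the extract might hold a few nanograms to about a microgram.

Could stray collagen compete with that? Fresh erasers and a cleaned holder should keep carryover small, and handling mostly adds keratin. But the trypsin is in 0.2% gelatin, which is denatured collagen. At 2 µg/µL, each 5 µL addition delivers 10 µg, roughly ten to several thousand times my estimate for the ancient material. Just matching it would take 20 µg of collagen in the original extract, equivalent to complete recovery from about 0.4 mg of bone containing 5% collagen. That seems unlikely from gentle rubbing.

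The 0.5 µg of trypsin is ample to digest this gelatin overnight, at a ratio of 1:20. Its peptides will bind C18 alongside the bone peptides, possibly exceeding a small tip's capacity of a few micrograms, and then dominate ionisation. Nothing downstream separates the two sources.

So even if the morphology is right, I expect all six samples to show essentially the same main peaks and match the gelatin's source, most likely pig, cattle or a mixture. Horse and deer markers would be weak or undetectable. Bovine gelatin could also seem to support red deer, because the two share several markers. Before sampling, I would switch to gelatin-free sequencing-grade trypsin and take an eraser-only blank through the whole procedure. If you have already started, the undigested half of each extract can still be used with clean enzyme, and should separate equid from cervid if enough collagen survives.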